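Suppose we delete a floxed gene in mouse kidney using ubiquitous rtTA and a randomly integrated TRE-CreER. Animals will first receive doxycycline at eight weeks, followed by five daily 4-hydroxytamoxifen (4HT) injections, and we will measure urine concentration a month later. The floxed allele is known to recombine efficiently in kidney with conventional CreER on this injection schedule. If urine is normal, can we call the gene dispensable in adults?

Best answer: A stubborn floxed allele would be most readers' first objection, but yours recombines well on that schedule.

What is new is a control element that stays inactive from conception to adulthood. Development can leave an unused inducible promoter unable to respond, probably through epigenetic silencing. Should that happen to your TRE, the kidneys would make little CreER and keep the gene. Normal urine would then make an important gene look unnecessary.

Whether your insertion behaves this way is unknown. With rtTA and TRE-CreER at Rosa26, though, sparse retinal labeling depends on starting doxycycline at embryonic days 2–4, about a week before 4HT at days 10–12. Starting after about day 5 gives little or nothing, even with heavy 4HT dosing.

So before the physiology, compare your adult start with doxycycline maintained from embryonic day 3, using identical injections. Measure kidney CreER expression and deletion in both, and include doxycycline-only mice, since deletion before adulthood would spoil your question. If only the early group deletes well, and those controls remain intact, adopt early doxycycline instead of adding injections. Accept a negative result only from kidneys with confirmed deletion.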